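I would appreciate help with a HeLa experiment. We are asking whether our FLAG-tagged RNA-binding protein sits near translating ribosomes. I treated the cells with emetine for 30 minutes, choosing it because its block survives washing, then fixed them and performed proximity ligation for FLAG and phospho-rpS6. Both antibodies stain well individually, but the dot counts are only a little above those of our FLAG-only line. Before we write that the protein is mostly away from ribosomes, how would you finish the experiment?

Hold that conclusion until you have seen cells fixed without emetine. Its irreversibility keeps ribosomes on the message, but a protein that associates during active translation may still be lost. Your preparation could have removed the signal you were looking for.

First, repeat the assay with vehicle alone, your existing emetine treatment, and 100 µg/ml cycloheximide for 15 minutes at 37 °C. Fix without delay and include the FLAG-only line. This comparison matters most. If vehicle and brief cycloheximide give similar counts well above emetine, the weak result came from the treatment.

Second, add two separate disruption controls: puromycin, and 200 µg/ml cycloheximide for one hour. Expect a marked fall in both if translation is required. Cycloheximide can preserve or disrupt the association depending on how it is applied.

Third, prepare lysates from parallel dishes and measure phosphorylated relative to total eIF2α. An increase marks initiation arrest and suggests that the cells have left the state you wanted to capture. Probe for your protein and for phosphorylated and total rpS6 too, so that a shortage of epitope is not mistaken for separation.

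Fourth, subtract FLAG-only dots per cell from every condition, and divide each corrected treatment value by the corrected vehicle value. If vehicle itself is barely above background, this ratio is unreliable and emetine does not explain the weak signal.

Fifth, adopt a stabilizer only when that ratio is about one and eIF2α phosphorylation has not risen. Otherwise, cut the exposure or concentration, or simply fix untreated cells.

Finally, check by sucrose gradient that the protein is in polysome fractions after mild cycloheximide and leaves them after puromycin.

This behaviour has not been established across many proteins, and eIF2α phosphorylation is a warning sign rather than a proven cause. A very short emetine pulse might work, but it would have to pass the same checks.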